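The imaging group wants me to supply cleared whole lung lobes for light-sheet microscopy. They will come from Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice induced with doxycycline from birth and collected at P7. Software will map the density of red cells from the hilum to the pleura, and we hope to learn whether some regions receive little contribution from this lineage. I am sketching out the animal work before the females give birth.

The software cannot count cells that never turned red. Those who label this strain's lungs get far fewer marked cells from the dam's diet alone than with a pup injection added, so my maps could understate the lineage's presence. Each newborn needs 100 mg/kg doxycycline intraperitoneally, once, on its day of birth. For a 1.2 g pup, I'd draw 12 µL at 10 mg/mL in sterile saline. I'll schedule those injections for P0 and feed the mothers chow with 625 mg doxycycline per kg from then until I take the lobes.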